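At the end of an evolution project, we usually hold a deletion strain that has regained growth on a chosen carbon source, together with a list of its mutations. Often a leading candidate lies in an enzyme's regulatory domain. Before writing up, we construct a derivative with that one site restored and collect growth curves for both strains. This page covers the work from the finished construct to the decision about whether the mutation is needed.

The usual approach is to raise the inoculum on the assay carbon source plus a rescuing supplement, but that mixture can select for cells that have regained the phenotype. The derivative keeps its other adaptations, so one new mutation may suffice. Such suppressors can spread before the assay and make a necessary mutation look unimportant.

1. **Change the preculture carbon source.** Retain the supplement, and feed the same side of the metabolic block by another route. This step has the greatest effect, because later washing cannot separate suppressors from other cells.
2. **Try several replacements together.** Adopt the one with the least subsequent escape, provided both strains grow and the parent keeps its phenotype. A replacement can reward the bypass too.
3. **Check earlier media.** Omit the assay substrate from recovery plates and maintenance cultures, streak freezer stocks to single colonies, and avoid extra passages. Each exposure offers another chance for selection.
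4. **Pick about eight verified colonies into separate tubes.** Only separate precultures are independent. Grow the parent in that medium too, so the histories match.
5. **Wash three times in carbon-free medium.** For bacteria such as E. coli, spin at 6,000 × g for three minutes. This removes leftover nutrients.
6. **Inoculate assay medium at OD600 0.01.** Add supplemented wells to distinguish dead cells from cells unable to use the substrate.
7. **Read for at least five days.** Graph cultures individually so that late escape stays visible.
8. **Sequence the whole restored gene wherever the derivative grows.** Suppressors can lie at new positions. If you find none, retest isolates and sequence their genomes.
9. **Judge the pattern.** Reliable parental growth with viable, nongrowing derivatives supports necessity. Uneven lags and rates suggest suppression, and uniform growth without new mutations suggests dispensability.

This practice derives from one evolved background, and its explanation is inferred. Expect little benefit where suppressors are rare.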